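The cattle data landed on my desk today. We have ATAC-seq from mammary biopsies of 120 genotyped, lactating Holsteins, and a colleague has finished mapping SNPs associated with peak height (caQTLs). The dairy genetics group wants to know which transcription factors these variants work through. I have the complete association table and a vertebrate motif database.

These biopsies mix secretory, myoepithelial, stromal and immune cells. If I test all peaks together, a myoepithelial factor could vanish among caQTLs that have nothing to do with it.

So my first need is a single-cell ATAC dataset from lactating bovine mammary gland. Another herd will serve, because I only want lists of regions open in each population, plus a list of shared regions.

For each list, I will keep the caQTLs inside it and take non-associated, tested SNPs from that very list as controls. Gland-wide controls would let normal differences in motif content pass for genetic effects.

Next I will score both alleles, flag absolute differences above 2, and check nearby thresholds. Fisher's exact test will compare flagged proportions, with correction over all motifs and lists. A pooled run will cover the ubiquitous factors.

I cannot promise extra hits, since support for this approach is narrow. I will see whether it beats a covariate-matched pooled analysis here, and whether the implicated regions open where the candidate factor is expressed.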